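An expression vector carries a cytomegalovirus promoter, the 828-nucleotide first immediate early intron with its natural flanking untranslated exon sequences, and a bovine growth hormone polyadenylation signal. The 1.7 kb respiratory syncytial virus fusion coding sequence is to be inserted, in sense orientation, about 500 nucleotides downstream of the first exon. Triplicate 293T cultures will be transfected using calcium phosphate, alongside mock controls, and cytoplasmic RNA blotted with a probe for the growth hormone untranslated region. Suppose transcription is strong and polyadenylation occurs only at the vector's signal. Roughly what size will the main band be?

The obvious calculation adds the 1.7 kb coding sequence to the short exons, the growth hormone untranslated region and a poly(A) tail, giving roughly 2.2 kb after splicing. That assumes the insert lies in an exon. Here the intron begins immediately after the first exon and runs for 828 nucleotides, so a site about 500 nucleotides downstream is inside the intron, roughly 330 nucleotides before its acceptor.

The insertion therefore enlarges the intron to about 2.5 kb while leaving its donor, branch point and acceptor intact. That is an ordinary size for a mammalian intron, and normal splicing will join the two untranslated exons and discard the entire fusion sequence. The controls would not flag this: mocks would be blank, triplicates would agree, and the probe would give a strong signal because its target remains in the message.

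Cryptic splice sites within the viral sequence, or intron retention, could preserve some of the insert. To supply the main band, however, those products would have to outcompete an intact, efficient pair of natural splice sites. Minor species are plausible, but dominance is unlikely, particularly in cytoplasmic RNA, which favours fully spliced messages. Any unspliced transcript would run at about 3 kb.

The main band should be roughly 0.5 kb, comprising about 0.15 kb of joined untranslated exons, 0.1 to 0.2 kb of downstream vector and growth hormone sequence, and around 0.2 kb of poly(A). It will be essentially the empty vector's message and will encode no fusion protein. To obtain the intended transcript of about 2.2 kb, the coding sequence should be inserted downstream of the splice acceptor, between the second exon's untranslated sequence and the polyadenylation signal.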